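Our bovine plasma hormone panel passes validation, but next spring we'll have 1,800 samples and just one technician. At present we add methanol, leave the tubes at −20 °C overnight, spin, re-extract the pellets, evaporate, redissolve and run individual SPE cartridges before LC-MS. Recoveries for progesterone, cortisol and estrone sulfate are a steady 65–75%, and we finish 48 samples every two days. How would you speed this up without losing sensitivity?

I would move to 96-well SPE and drop the overnight hold, pellet re-extraction and first evaporation. One plate a day is realistic, so at about 80 study samples per plate you would need 23 working days instead of 75.

Keep your current plasma volume and scale from this starting point. Equilibrate 200 µL with labeled standards for all three hormones for 15 minutes in a 2 mL deep-well plate. Add 600 µL of cold methanol, seal, shake for 5 minutes, chill for 20 minutes and spin at 3,000 to 4,000 g for 15 minutes.

Dilute the supernatant with water to about 20% methanol and load it in portions onto a conditioned 30 mg plate, ideally with your existing sorbent, washes and eluent. With a polymeric reversed-phase sorbent such as HLB, try washing with 1 mL of 20% methanol and eluting twice with 400 µL of methanol. Dry under nitrogen at 40 °C and redissolve in your current volume.

The main risks are progesterone staying in the pellet, cortisol or estrone sulfate breaking through, and extra suppression from lipids that the overnight freeze removed. Compare spikes added before precipitation, before SPE and after elution against a solvent standard to locate any problem. Use more methanol for pellet losses, more water for breakthrough, and a stronger wash or acetonitrile elution for suppression.

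A brief digestion can also improve recovery, probably by freeing protein-bound hormone, so test it alongside. Add 4 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2 to the equilibrated plasma and shake for 15 minutes at 37 °C. Precipitate with 100 µL of 0.1 M zinc sulfate and just 200 µL of cold methanol, spin and dilute to about 25% methanol for a single load onto HLB. Avoid phosphoric acid pretreatment, which can lower recovery.

Phospholipid removal plates are faster still and worth trying if you have sensitivity to spare, but check estrone sulfate recovery. Supported liquid extraction suits progesterone and cortisol, but recovers the sulfate poorly with the usual solvents.

Before spring, run a partial revalidation covering quantification limits, precision and matrix effects in six plasma lots, and compare 30 to 40 real samples by both methods, including low-progesterone ones. Judge sensitivity by signal-to-noise at the lowest standard. Get a multichannel pipette, positive-pressure manifold and plate evaporator, and keep injection cycles under 10 minutes so each plate finishes overnight.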